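Macrophages infected with red fluorescent parasites should grow dimmer as a drug clears the infection. With certain plant flavonols, however, background light rises with dose, probably from compound retained in the cells. Washing and blank subtraction can leave it in place, so the drug looks weak until stained parasites are counted.

The general difficulty is that the condition being studied also changes the specimen's optics, giving it a second route to the detector.

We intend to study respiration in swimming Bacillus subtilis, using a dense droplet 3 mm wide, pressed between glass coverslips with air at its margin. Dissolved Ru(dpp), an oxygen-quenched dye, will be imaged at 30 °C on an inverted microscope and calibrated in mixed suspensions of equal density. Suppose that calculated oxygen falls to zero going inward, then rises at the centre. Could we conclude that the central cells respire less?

Oxygen shortage, like the flavonol, may have a second effect on the reading. In E. coli droplets, it halts swimming, and the sinking cells form a scattering layer that weakens the dye's signal from below. Light is lost here rather than added, but it again inflates the estimate, since dimness signifies oxygen. For B. subtilis this is a suspicion to test. Still, glass admits no oxygen, so nothing could resupply a centre enclosed by an anoxic ring. We might be attributing spare oxygen to the cells that have none.

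The conclusion is therefore unsupported, and mixed standards cannot rescue it because they contain no settled layer. Look for a dense core in bright-field, and inspect it at high magnification for motionless cells on the glass. If it is present, and oxygen falls to about zero at its border, outline it in every frame and designate it inferred anoxic. Calculate concentrations only in the surrounding zone of swimmers.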